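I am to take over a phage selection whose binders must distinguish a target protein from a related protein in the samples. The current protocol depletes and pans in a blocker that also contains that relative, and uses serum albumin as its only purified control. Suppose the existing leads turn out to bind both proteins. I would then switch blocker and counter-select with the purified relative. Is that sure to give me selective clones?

No. It is the first thing to try, but it is not a proven cure. Counter-selection is still depletion, so it removes only some binders, and only those that recognise the form I present.

Leaving the protocol alone is no answer either. Clones can come through depletion and panning, look clean on albumin, and bind the purified relative about as tightly as the target. That happens with lysozyme binders on an oligomer-prone scaffold and immobilised, calcium-depleted α-lactalbumin. The reason is unknown, so I can't assume my changes address it.

I need the relative in the form found in our samples, both for counter-selection and for testing. I'll measure each new lead against target, relative and albumin together, with the parent scaffold as a check on inherited binding. Then I'll pre-incubate subsaturating binder with buffer, target, albumin or native relative up to about 100 µM, and apply it to target-coated wells in a blocker free of the relative. Competition by target alone would support selectivity.

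If the old leads fail, I'll reselect, and advance nothing until I have measured again.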